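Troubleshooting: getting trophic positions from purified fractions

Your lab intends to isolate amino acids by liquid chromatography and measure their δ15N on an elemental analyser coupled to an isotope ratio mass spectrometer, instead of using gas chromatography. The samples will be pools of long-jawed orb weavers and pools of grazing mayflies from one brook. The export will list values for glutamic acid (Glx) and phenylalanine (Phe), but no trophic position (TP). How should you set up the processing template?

Give the spider pools their own formula, with the final feeding step counted at a working value of 1.89‰:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

Copying one standard formula down the whole sheet would assign that step 7.64‰. Streamside orb weavers appear to enrich much less, so they would probably read about three quarters of a level low and seem barely above their food. The small step belongs to the animal, so changing instruments, pooling individuals or rerunning standards will not remove it. The formula allows for one spider step in the chain, however many spiders share a vial.

Next, fill a baseline column with β_mix = 3.4f − 8.4(1 − f), estimating f, the algal fraction of dietary protein, for each pool.

Propagate the errors in f and your instrument's readings together with those of the constants. Their standard deviations are 1.39‰ for the spider step, 0.6‰ for other steps, 0.9‰ for algal β and 1.6‰ for plant β.

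Finally, add a taxon column that sends mayfly pools to TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64 and orb weaver pools to the spider formula.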